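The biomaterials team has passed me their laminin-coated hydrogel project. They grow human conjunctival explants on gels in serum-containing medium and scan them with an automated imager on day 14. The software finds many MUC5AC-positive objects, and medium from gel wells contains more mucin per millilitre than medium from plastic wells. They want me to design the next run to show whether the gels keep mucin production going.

What would I see if synthesis had already stopped? Possibly these same images. Staining and release can outlast MUC5AC transcript and most full-size protein, perhaps through leftover stores. The higher concentration might simply mean more cells.

The sample I cannot recover later is day 0, and the first week may bring much of the decline. I'll use dispase to isolate some epithelium from every donor and freeze RNA and protein immediately. Matched gel and plastic wells, in identical medium, will come down on days 7 and 14. I'll remove the explants so that original tissue cannot supply the signal.

RT-qPCR comes first. I'll subtract the average Cq of CYC1, ATP5B, RPL13A and TOP1 from the MUC5AC Cq, after checking stability and efficiencies near 100%. That gives ΔCq, and 2^−(cultured ΔCq − day-0 ΔCq) gives the share remaining. A blank result means something only if my references and fresh-cell MUC5AC amplify.

Next I'll put lysates and supernatants through a UEA-1 enzyme-linked lectin assay, with identical collection times and everything divided by total cell protein. I want each trend separately, since a flattering ratio could hide two falling numbers. UEA-1 also sees other glycoproteins.

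For MUC5AC itself, I'll blot reduced lysates off a 3–8% Tris-acetate gel and integrate the smear from roughly 500 kDa upward, per microgram loaded. Persistent 100–200 kDa bands, MUC2 or MUC6 won't reassure me.

The imager can contribute by sorting positive cells into round and elongated classes, with CK13 and MUC1 added. Elongated cells bearing those markers would only hint at fading goblet identity.

I'll credit the gels if message remains measurable, the smear remains obvious, and both, along with storage and secretion, hold between harvests and look adequate beside the baseline. With little evidence and no validated cutoffs, I need pilot donors for minimum levels and sister wells for tolerable drops. If the signals collapse, these pooled measurements won't separate silenced goblet cells from overgrown ones.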